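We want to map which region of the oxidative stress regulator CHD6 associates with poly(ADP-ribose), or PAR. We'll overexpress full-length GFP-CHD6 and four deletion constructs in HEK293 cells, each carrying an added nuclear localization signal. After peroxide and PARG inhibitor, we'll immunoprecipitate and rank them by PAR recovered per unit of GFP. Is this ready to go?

People usually fear that deletions will strand the protein in the cytoplasm, but your added signal addresses that.

Notice, though, that each bait gets its ligand from a different culture, whose output it can alter. Recovery then reflects supply as well as binding. A deletion that no longer restrains PAR production could outscore the intact protein without binding any better, sending you to the wrong region.

Full-length CHD6 in excess strongly lowers peroxide-induced PAR despite PARG inhibition, and your deletions may or may not. Before mapping, blot total PAR for every construct and GFP alone, using 5 µM inhibitor with and without 1 mM peroxide for an hour. Where the full-length reference suppresses induction, move the whole series onto one batch of biotin-PAR streptavidin beads. Use 2 mg of untreated-cell extract per 5 µL of beads for two hours at 4°C, and compare captured GFP with input. Run biotin-only beads, GFP alone and the known binder GFP-CHD4 alongside.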